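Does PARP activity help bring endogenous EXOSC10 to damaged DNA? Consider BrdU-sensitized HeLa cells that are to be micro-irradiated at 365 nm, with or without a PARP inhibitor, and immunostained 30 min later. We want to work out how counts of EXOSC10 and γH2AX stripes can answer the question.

The score is 100 × (γH2AX stripes with visible EXOSC10) / (all γH2AX stripes). Recruitment therefore counts only when visible. HeLa EXOSC10 is concentrated in nucleoli and its stripes are indistinct, so even controls risk scoring low, concealing any inhibitor effect.

Actinomycin D, at 40 nM for 1 h before irradiation, makes EXOSC10 more nucleoplasmic and its stripes more visible. High doses shrink the numerator by inhibiting RNA polymerase II. Hence, once a vehicle comparison shows that pretreatment is needed and helps without raising γH2AX, give both groups 40 nM.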